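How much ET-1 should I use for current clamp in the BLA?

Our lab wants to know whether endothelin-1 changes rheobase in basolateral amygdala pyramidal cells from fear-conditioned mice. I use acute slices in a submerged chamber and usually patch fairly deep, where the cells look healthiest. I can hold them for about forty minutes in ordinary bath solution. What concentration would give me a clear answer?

Most people would reach for 10–100 nM to get the peptide deep enough. Unfortunately, even 1 nM makes vessels in the slice contract, unsettling the patch and wiping out spikes in a way that passes for inhibition. Aim for 200 pM, where cells should fire less but still respond to stronger steps. The evidence for that number is slim, so watch a big vessel near your pipette. Drop the dose if it tightens, the tissue drifts or series resistance changes more than 15% over 30 minutes. Don't chase a bigger effect with more peptide.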